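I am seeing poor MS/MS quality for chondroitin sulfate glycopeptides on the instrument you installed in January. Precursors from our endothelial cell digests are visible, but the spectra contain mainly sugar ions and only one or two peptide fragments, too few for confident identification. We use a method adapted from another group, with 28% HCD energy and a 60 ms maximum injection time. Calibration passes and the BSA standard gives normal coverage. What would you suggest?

The most likely cause is that 28% HCD is too low for these glycopeptides. The sugar bonds break first, leaving little energy to fragment the peptide. With calibration and BSA both normal, I would change the method before suspecting the instrument.

1. Raise the collision energy. Start with stepped HCD at 20, 30 and 40%, or preferably take two scans per precursor, one near 20 to 25% for the glycan and one near 35 to 40% for the peptide. Strong ions from the intact peptide carrying a few sugars are the sign that you need more energy.

2. Collect more ions. Peptide fragments are a small share of the signal, and 60 ms is short for weak precursors. If your scans regularly hit that limit, try 200 to 250 ms, with an AGC target around 1e5 to 2e5 and 30,000 resolution on an Orbitrap. Keep the cycle near three seconds. Triggering the long scans on m/z 362.108, the marker for chondroitinase-trimmed stubs, saves time.

3. Check the trimming. Long stubs give spectra dominated by sugars at almost any energy. If the sugar ladders extend beyond six residues, repeat the chondroitinase ABC digestion with fresh enzyme for three hours to overnight at 37 °C.

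The quickest test is to target five to ten known precursors at 28, 35 and 42% with 200 ms, and compare backbone ion counts with your existing data. Improvement at 28% points to ion numbers, while further gains at higher energy show you the setting to keep. Make sure the search allows peptide fragments that have lost the whole glycan or retain only xylose, or it will miss ions you already have.

If coverage stays poor, enrich by strong anion exchange before trimming, and try adding Glu-C to shorten long peptides. EThcD, if fitted, can help at charge 3+ and above. Should you need us to look further, send a raw file and the method.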